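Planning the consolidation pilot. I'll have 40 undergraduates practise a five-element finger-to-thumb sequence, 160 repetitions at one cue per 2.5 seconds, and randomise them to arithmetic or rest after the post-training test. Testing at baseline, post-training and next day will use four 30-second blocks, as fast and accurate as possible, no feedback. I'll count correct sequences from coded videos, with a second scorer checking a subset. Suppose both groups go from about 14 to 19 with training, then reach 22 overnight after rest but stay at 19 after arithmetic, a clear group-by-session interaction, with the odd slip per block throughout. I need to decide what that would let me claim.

Counting correct sequences in a fixed time combines speed and accuracy, because a botched sequence uses up time and earns nothing. Could the rest group reach 22 simply by tapping faster and tolerating more mistakes? That would show up as rising errors, and here they stay at the odd slip per block in both groups. Three extra correct sequences at the same accuracy is a real improvement in performance.

The groups were randomised, reached the same post-training level and had the same amount of testing, so the interaction can be attributed to what they did after training. I could claim that arithmetic straight after practice, compared with rest, prevented the overnight gain of about three sequences per block, or roughly 16%. The arithmetic group kept what it had learned, staying at 19 against a baseline of 14, but gained nothing further. That supports interference with early consolidation of the sequence. I'll report the between-group difference in overnight change with its confidence interval, alongside error counts and scorer agreement, and use it to help size the main study.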